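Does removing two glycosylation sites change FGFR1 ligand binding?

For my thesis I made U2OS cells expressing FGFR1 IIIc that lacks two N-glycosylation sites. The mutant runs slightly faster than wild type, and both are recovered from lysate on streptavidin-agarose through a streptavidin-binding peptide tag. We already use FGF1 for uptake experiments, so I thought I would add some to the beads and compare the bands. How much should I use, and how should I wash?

Best answer: Keep FGF1 for uptake, but use FGF2 on these beads. The resin itself can grab FGF1, so your mutant could give a convincing band even if it has lost binding. Being less basic than FGF2 does not protect FGF1 from this. The effect is not well characterized, though a tube of resin with FGF1 alone will show whether you have it.

After capturing and washing the receptors, add 5 µg FGF2 per sample and mix for one hour at 4°C, with no heparin needed. Put an equal volume of unloaded beads through the same treatment. Wash in lysis buffer with 0.3% Nonidet P-40, finish with PBS, and blot the Laemmli eluates for both proteins.

You need the unloaded beads to be much cleaner than wild type. If they are, take their FGF2 signal off each sample and normalize to FGFR1.

Equal bands could reflect saturation, so reduce the dose before claiming equal affinity. Check surface expression separately as well, because an underglycosylated receptor can bind in lysate yet never reach the plasma membrane.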